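Reading hastily, I'd take more MPP8 on a stretch of DNA to mean more HUSH, the gene-silencing complex that contains this protein. But MPP8 also binds without HUSH, and can rise where the complex is disappearing. It takes the defining subunit, TASOR, to tell. My note to myself is that finding a part doesn't identify the whole.

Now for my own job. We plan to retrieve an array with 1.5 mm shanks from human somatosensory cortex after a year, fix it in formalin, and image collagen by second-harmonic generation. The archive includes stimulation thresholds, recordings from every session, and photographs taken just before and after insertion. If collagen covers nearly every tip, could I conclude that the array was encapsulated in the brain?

I'd be naming a whole from one part too, and so counting every other structure built with it. Collagen is my MPP8 and scar my HUSH, while normal pia supplies collagen without scar. I could report extensive fibrosis where there was little. There's also a complication that HUSH lacks: pia can be pulled out with the array and land on tips it never covered in life.

So I couldn't conclude that yet. My nearest equivalent of TASOR is the vessel pattern. I'll image before cleaning, trace the vessels facing the tips, and compare their mirror image with the pre-insertion photograph. A match indicates native pia, although the method rests on little evidence and can't exclude accompanying scar. If those electrodes recorded large spikes through the final sessions, they probably sat in cortex and acquired the covering on exit. Weak recordings leave failed penetration possible. Either way, I won't score pia as fibrosis.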